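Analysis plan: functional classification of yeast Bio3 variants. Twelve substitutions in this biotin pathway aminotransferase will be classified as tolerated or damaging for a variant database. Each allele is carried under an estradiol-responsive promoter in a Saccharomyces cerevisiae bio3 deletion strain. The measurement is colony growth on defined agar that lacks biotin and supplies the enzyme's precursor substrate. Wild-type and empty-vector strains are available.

Primary condition. Classification will use the lowest estradiol dose, starting from zero, at which the wild type grows well and the empty vector does not. Strong induction is unsuitable because yeast requires very little biotin, allowing enzyme abundance to conceal a severe defect.

Supporting conditions. All strains will also be plated with full induction, to detect residual function, and with biotin, to establish viability. Only the biotin-free media will contain avidin, at 0.1 U/mL.

Decision rules. Viable variants that fail in the primary condition will be classed as damaging, regardless of rescue at full induction. Those matching the wild type will be classed as probably tolerated. If every variant grows without estradiol, classification will wait until expression has been reduced, for example with a lower-copy vector, and wild-type complementation has been reconfirmed.

Limitations. Damage may reflect instability, so catalytic claims will require purified protein compared with the wild type over a range of concentrations. Rescue by overexpression is not established for these variants and will be assessed by comparing the two induction levels.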